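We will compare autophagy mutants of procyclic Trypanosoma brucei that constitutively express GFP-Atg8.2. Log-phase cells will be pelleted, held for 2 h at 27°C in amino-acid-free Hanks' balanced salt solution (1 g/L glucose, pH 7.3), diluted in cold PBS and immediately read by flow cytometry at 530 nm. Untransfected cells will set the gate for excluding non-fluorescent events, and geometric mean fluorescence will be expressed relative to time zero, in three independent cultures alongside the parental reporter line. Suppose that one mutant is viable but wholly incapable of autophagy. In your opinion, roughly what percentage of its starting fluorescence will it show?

GFP-Atg8.2 is largely cytosolic in fed cells. During starvation, some is attached to autophagosome membranes, and the portion enclosed inside is delivered to the lysosome, where acidity quenches the GFP and proteases eventually degrade it. Flow cytometry measures total fluorescence per cell, so moving the reporter into puncta changes little, whereas lysosomal delivery lowers the signal. A mutant wholly incapable of autophagy lacks that route of loss.

Could the starvation buffer dim the GFP by itself and imitate turnover? It would have to acidify the cytosol substantially, make the cells leaky, or cause rapid degradation by another route. These conditions make each unlikely. The buffer is at pH 7.3, is osmotically balanced and supplies glucose, which procyclic cells readily use for energy, so they should maintain their membranes and cytosolic pH for two hours at their normal growth temperature. Mature GFP needs no nutrients to fluoresce and is a stable protein, usually with a half-life on the order of a day. Even if synthesis stopped completely, that would mean a loss of only about 5% in two hours. Division would dilute it little, since the doubling time is roughly ten hours in full medium and longer without amino acids. The occasional ruptured cell that loses its GFP should fall outside the fluorescent gate.

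I would therefore expect the mutant to show close to 100% of its starting fluorescence, roughly 90–100%, with measurement scatter sometimes putting a replicate slightly above that. The parental reporter line should fall further, to the extent that it delivers Atg8.2 to the lysosome. Normalising each culture to its own time zero accounts for differences in reporter expression, and the design is suitable for making that comparison as written.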